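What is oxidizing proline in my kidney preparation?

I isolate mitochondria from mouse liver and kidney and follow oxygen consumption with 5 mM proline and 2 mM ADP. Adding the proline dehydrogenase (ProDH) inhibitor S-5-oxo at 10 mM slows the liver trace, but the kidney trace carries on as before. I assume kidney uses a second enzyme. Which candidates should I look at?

Best answer: Your first candidate is still ProDH. The effect of S-5-oxo varies with the organ. At that dose it slows proline respiration in mouse liver mitochondria but leaves kidney essentially untouched, although both use ProDH. Tetrahydro-2-furoic acid (THFA), the older inhibitor, works in both.

Repeat your runs with 2, 5 and 10 mM THFA. Keep proline at 5 mM, since it competes with the inhibitor, and leave out glutamate, malate and succinate, which obscure its contribution. Look for respiration to fall as the dose rises.

Then check membrane potential. Polarization driven by proline should persist with rotenone and atpenin A5 and vanish with myxothiazol. If THFA also reduces it, assign it to ProDH, whatever S-5-oxo does.

The reason for the tissue difference is unknown. Poor uptake is unlikely to be the whole story, because S-5-oxo is also weak in permeabilized mitochondria. The evidence comes from a single laboratory, so run both compounds side by side yourself, keeping liver as the positive control for S-5-oxo.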